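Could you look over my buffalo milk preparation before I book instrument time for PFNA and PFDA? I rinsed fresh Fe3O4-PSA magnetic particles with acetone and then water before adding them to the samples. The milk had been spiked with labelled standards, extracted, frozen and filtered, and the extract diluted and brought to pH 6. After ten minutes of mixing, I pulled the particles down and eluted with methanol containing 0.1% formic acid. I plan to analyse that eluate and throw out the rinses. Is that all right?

Analyse the acidified methanol eluate, just as you intended. It is the first organic solvent applied to the loaded particles, and it is a suitable eluent for long-chain PFAS on this material.

An acetone rinse causes trouble when it comes after loading. At that stage it strips most of these compounds from Fe3O4-PSA without any base, so the rinse becomes the fraction to measure. Yours was applied to fresh particles before they met any milk extract. It cannot contain PFAS from your samples, and it can go into solvent waste.

Make sure that no particles remain in the eluate, evaporate it nearly to dryness under nitrogen, and take it up in 200 µL of methanol. Use polypropylene vials whose caps have no PTFE liner. Quantify against your labelled standards, and include the usual procedural blank and spiked milk in the batch. Look for corrected recoveries of 70–120%, with replicate relative standard deviations below 20%. Nothing in your sequence calls for an extra fraction, so go ahead and book the time.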